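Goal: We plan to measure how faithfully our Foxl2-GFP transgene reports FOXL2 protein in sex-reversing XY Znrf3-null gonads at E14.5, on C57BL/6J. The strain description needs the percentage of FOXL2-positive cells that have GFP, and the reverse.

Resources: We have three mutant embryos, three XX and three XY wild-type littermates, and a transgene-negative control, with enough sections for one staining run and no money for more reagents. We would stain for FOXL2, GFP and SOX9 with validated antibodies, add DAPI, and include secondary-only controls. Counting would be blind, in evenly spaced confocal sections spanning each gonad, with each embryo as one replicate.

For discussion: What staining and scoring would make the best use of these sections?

In an ordinary XX gonad, supporting cells turn FOXL2 on and largely keep it on, so a stable reporter can follow it closely. In our XY mutants, some cells may be changing fate, and GFP could linger after FOXL2 has gone or lag behind its appearance. That would lower the agreement, but it is part of the fidelity we want to describe. SOX9 is already in the panel and will show whether cells with GFP alone have Sertoli character, although one stage cannot establish their history. The XX littermates will tell us how much disagreement exists without sex reversal.

The mutant gonads may also be regionally mixed, with ovarian tissue towards the poles and testicular tissue nearer the centre. A few chosen fields could mislead us, but evenly spaced sections spanning each gonad deal with that. Variation between embryos is preserved by treating each as one replicate. Three will give us a descriptive estimate, which is what a strain description needs.

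Autofluorescent blood cells and nonspecific staining could pass for GFP, but the transgene-negative and secondary-only controls let us recognise both. The wild-type testes show the FOXL2 background and provide a positive control for SOX9. Staining for GFP also means we are not relying on its fluorescence surviving fixation. If the GFP is cytoplasmic, we could assign it to a neighbouring nucleus in these crowded tissues, but confocal sections with DAPI should allow us to judge cells individually.

We can be fairly confident that the design answers the question, so we should go ahead with FOXL2, GFP, SOX9 and DAPI together on the same sections, as planned. We would identify cells by their nuclei in single optical planes and score each marker separately, blind, against thresholds fixed from the controls. For each embryo, we would divide the number of cells positive for both FOXL2 and GFP by all FOXL2-positive cells, and then by all GFP-positive cells. The strain description should give both percentages and the underlying counts for each mutant, with the XX values alongside and the SOX9 status of the discordant cells.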